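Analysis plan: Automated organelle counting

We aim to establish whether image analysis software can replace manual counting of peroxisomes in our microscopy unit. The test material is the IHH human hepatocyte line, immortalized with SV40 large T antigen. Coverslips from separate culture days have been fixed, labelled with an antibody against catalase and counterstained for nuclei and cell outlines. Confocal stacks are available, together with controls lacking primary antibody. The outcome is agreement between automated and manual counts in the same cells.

The marker must enter peroxisomes for either count to be meaningful. IHH cells lack PEX7, so markers that depend on peroxisomal targeting signal 2 (PTS2), such as thiolase and PTS2-GFP, spread through the cytosol. The same defect markedly lowers phytanic acid α-oxidation and plasmalogens while leaving β-oxidation intact.

Our label is catalase, which enters through PTS1 independently of PEX7 and is suitable for visualizing peroxisomes in this line. Our outcome also makes no assumption about lipid metabolism. We will therefore analyse the existing images in the standard way.

1. We will select cells at random from each coverslip, excluding those cut by the image border or incompletely covered by the stack.
2. We will reserve separate coverslips for tuning and evaluation, so that the software is judged on unfamiliar images.
3. We will estimate background from the controls without primary antibody, set intensity and size thresholds on the tuning images, and lock those settings.
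4. The software will segment puncta in three dimensions, separate touching objects and assign each to a cell.
5. Two observers will count the same evaluation cells without seeing each other's totals or the software's output.
6. For each cell, we will subtract the mean manual count from the automated count. We will report the average difference and limits of agreement, allowing for clustering by coverslip, and plot differences against average counts to reveal errors in crowded cells.
7. We will accept the software if its disagreement with the observers is no greater than their disagreement with each other.

No change of cells or additional import testing is needed for this purpose. The report will describe counting performance only, since catalase puncta say nothing about PTS2 import. A later project on that route or α-oxidation would use HepG2 or control fibroblasts. Plasmalogen work would use the fibroblasts, with any HepG2 stock measured against them first because its levels can be very low.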